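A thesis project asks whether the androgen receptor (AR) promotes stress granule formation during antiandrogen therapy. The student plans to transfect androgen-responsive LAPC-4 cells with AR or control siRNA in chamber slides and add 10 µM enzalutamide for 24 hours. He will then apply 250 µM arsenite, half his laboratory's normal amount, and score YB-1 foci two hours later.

**1. Why might this plan miss a real contribution?**

The dose is still about tenfold too high. Enzalutamide sensitizes AR-positive cells so that roughly 20 µM arsenite, ineffective by itself, triggers granules. AR's supporting role is visible under this mild combination but vanishes beyond about 100 µM. Two hours also lets depleted cells catch up.

**2. How should he choose the dose?**

He should test 0, 10, 20, 50 and 100 µM for one hour in control-siRNA cells, with and without enzalutamide. The right dose is the smallest that yields distinct granules with the drug while vehicle wells remain at baseline. Enzalutamide alone must also give baseline counts. A half-maximal dose from vehicle cells would overshoot.

**3. When should he fix, and what can he conclude?**

He should compare the two siRNA groups under both agents at 30, 60 and 75 minutes. An early deficit that closes near 75 minutes shows that knockdown postpones assembly without preventing it. These timings have narrow support, so he should adapt them to his controls and repeat with a second siRNA.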